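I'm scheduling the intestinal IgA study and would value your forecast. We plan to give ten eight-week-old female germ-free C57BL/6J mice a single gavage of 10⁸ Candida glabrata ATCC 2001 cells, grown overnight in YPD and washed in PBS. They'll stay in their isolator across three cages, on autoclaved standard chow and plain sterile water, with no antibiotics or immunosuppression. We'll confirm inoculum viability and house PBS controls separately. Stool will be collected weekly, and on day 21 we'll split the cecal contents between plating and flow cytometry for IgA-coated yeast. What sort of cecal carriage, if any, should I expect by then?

The first consideration is whether one gavage can establish carriage without antibiotics. Conventional mice usually clear Candida or carry very little, but that resistance comes largely from their gut bacteria. Your animals already lack the competitors that antibiotics would remove. Even if most of the inoculum passes straight through, the survivors will reach an enlarged, slowly emptying cecum with nutrients to themselves, and C. glabrata copes well with stomach acid, bile and low oxygen.

Intact immunity could matter by three weeks, when an IgA response should be developing. However, antibody coating generally changes how organisms interact with the mucosa without sterilizing the lumen, and phagocytes mainly deal with cells that enter tissue. C. glabrata makes no true hyphae and causes little epithelial damage, so I see little reason to expect inflammation strong enough to clear it. Immunosuppression would matter much more if you wanted dissemination.

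Diet deserves a thought because this yeast needs external niacin, thiamine and pyridoxine, and autoclaving destroys some vitamins. Chow suitable for maintaining germ-free mice is fortified to allow for those losses, though. Plain water supplies no extra sugar, and the yeast uses a narrow range of carbohydrates, but dietary and host-derived nutrients should still support replacement of the cells being shed. These limits are more likely to set the plateau than to prevent colonization, even for a reference strain such as ATCC 2001.

I would expect substantial, persistent carriage on day 21, around 10⁷ to 10⁸ CFU per gram of cecal contents, probably in all ten mice, with the separately housed PBS controls remaining negative. Coprophagy should help keep cage mates similar, and your weekly stools should show an early plateau. I am very confident about persistence and less so about the exact density, which could fall tenfold outside that range. Even then, half the contents of a germ-free cecum should supply ample yeast for flow cytometry, so schedule the study as written.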